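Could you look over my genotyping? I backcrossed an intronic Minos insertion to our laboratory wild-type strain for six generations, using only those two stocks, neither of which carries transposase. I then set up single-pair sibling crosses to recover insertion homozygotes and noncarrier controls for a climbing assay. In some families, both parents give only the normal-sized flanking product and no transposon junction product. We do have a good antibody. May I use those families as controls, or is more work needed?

What matters here is that your crosses contained no transposase. A normal band deserves suspicion after mobilization, when a chromosome can shed the element, retain its exons, and still yield no detectable protein. Such lines need staining, complementation and whole-locus sequencing. Your element had no means of excising, so those families simply inherited the laboratory strain's untouched copy of the gene. Go ahead and use them as controls. Include a known carrier and a water blank in your routine PCR, and proceed to the climbing assay without an antibody screen.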